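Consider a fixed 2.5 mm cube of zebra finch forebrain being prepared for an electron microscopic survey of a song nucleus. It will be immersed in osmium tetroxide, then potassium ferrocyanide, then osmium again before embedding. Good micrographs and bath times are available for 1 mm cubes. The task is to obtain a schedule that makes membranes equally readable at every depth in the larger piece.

Most people would first multiply every time by 6.25. Diffusion distance grows with the square root of time, giving t₂ = t₁(x₂/x₁)² for time t and depth x. This reasonably estimates when osmium arrives.

However, the stain remaining at any depth equals what was deposited minus what was removed, and ferrocyanide can remove osmium. If its bath lasts T and it reaches depth x at time a(x), local exposure is T − a(x), or zero before arrival. The surface therefore receives all of T and the centre receives least. Small T leaves a gradient, larger T can deplete the exterior, and very large T at room temperature can destroy the tissue.

The arrival equation says nothing about those losses. Nor is there an agreed ceiling: labs differ, and 2 mm brain blocks can stain well with 17–22 hours at room temperature plus subsequent osmium.

It follows that T must come from a fully followed protocol validated for the sample, or from measurement. Give completely osmicated finch cubes 1.5, 6, 12, 18 or 24 hours in buffered 2.5% ferrocyanide, finish them alike, and select the smallest T yielding intact, distinct membranes at surface and centre under the electron microscope.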